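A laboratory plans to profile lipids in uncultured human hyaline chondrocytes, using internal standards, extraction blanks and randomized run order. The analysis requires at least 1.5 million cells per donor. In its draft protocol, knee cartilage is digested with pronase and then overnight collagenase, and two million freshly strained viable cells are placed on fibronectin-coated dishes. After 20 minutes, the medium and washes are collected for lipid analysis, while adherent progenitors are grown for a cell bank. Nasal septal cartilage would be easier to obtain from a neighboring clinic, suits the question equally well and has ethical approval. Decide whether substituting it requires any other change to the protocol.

Two million cells go onto the dishes and at least 1.5 million must come back, so the protocol can afford to lose only 25 percent to attachment and handling combined. The lipid sample is whatever fails to stick. With knee cartilage, the method relies on rapidly adhering progenitors being a small minority, leaving most cells in the medium and washes.

Septal cartilage is also hyaline, and its scientific suitability and approval are settled. It may digest differently or give a different yield per gram, but counting two million viable cells after straining takes care of that at the plating step, provided the specimen is large enough. Internal standards, blanks and randomization serve either tissue equally well. What the count does not equalize is how many cells attach to fibronectin within 20 minutes.

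That fraction need not carry over from the knee, although laboratories report mixed results for nasal cells. Nasal chondrocytes have a different developmental origin and mechanical environment, and septal specimens can include perichondrium, whose cells attach readily. Fibronectin captures any cell with enough active receptors, whether or not it is a progenitor. If 40 percent attached, for example, only 1.2 million would remain even with perfect recovery. The cell bank would look healthy while the lipid sample fell short, and growing replacement cells would defeat the aim of profiling uncultured ones. This is a risk rather than a certain failure, but the margin is too narrow to assume it away. Taking the lipid sample before plating would protect the number, although it would also include the adherent cells that the draft removes.

Switch to nasal cartilage, but run one initial specimen through the adhesion step and count the cells in the medium and washes before fixing the input number. If recovery is comfortably above 75 percent, keep the protocol unchanged. If it is near or below that, increase the input and dish area to leave a margin, such as four million cells at 50 percent recovery.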